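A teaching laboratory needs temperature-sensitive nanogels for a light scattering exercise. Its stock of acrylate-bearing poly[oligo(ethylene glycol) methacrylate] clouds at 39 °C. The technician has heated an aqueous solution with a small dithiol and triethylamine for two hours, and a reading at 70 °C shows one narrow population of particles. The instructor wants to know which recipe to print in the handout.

A hot reading cannot establish crosslinking. Chains collapsing from water probably exclude the reagents, so these particles may dissolve when cooled. Instead, combine polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic triethylamine in tetrahydrofuran. Promptly drip this into three volumes of vigorously stirred deionized water at 70 °C, vented in a fume hood, and keep it hot for two hours. Support for this recipe comes from one copolymer, so before printing it, confirm that the particles swell below the cloud point, scatter above background and shrink on rewarming.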